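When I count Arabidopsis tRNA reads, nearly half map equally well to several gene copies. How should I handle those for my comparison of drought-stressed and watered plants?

Keep them, and count at the level the reads can actually distinguish. Many Arabidopsis tRNA genes produce identical mature tRNAs, so half your reads multimapping is normal. Discarding them would bias the comparison against the large families.

1. Build a reference of mature tRNAs from GtRNAdb or PlantRNA, with introns removed, CCA added and identical sequences collapsed into one entry. Include chloroplast and mitochondrial tRNAs so their reads aren't forced onto nuclear genes.

2. Realign with some tolerance for mismatches, because modified bases cause reverse transcription errors. The mim-tRNAseq pipeline handles both clustering and modification-aware alignment. Bowtie2 is a reasonable alternative, but avoid a blanket mapping quality filter, which removes the ambiguous reads.

3. Count each read once. Where reads still tie between similar transcripts, merge those transcripts into a group, using the same groups for every sample. Make a second table summed by anticodon, which is more robust and more relevant to codon supply. Report reads that tie across anticodons separately.

4. Run DESeq2 or edgeR on the raw counts, with at least three biological replicates per condition. Check the organellar fraction first and normalize nuclear tRNAs separately, since a fall in chloroplast tRNAs under drought could make everything else appear to rise. The results will describe relative abundance, as a global shift needs spike-ins to detect.

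5. Inspect coverage and mismatches for your top hits. Stress can alter modification and cleavage, both of which can masquerade as abundance changes. A northern blot of two or three hits will separate intact tRNA from fragments.

If you need finer resolution among similar transcripts, expectation maximization with a tool such as Salmon can help, provided some reads cover the distinguishing positions. It cannot tell you which identical copy was transcribed. For that you would need precursor reads with unique leaders or trailers, or Pol III occupancy data.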